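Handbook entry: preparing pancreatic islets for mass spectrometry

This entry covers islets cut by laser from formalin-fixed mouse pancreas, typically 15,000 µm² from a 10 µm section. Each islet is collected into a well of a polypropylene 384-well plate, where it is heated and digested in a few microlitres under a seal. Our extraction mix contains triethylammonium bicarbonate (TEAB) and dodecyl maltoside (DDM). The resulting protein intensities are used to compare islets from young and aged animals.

DDM can lower identifications when fixed tissue is processed in droplets hanging from Teflon, where there is probably little adsorption for it to prevent. These islets sit against polypropylene throughout, so use the normal mix.

1. Spin the plate and inspect the wells, because tissue stranded on a wall will escape extraction.
2. Add the TEAB mix with its usual DDM. This matters most, as plastic can take up much of such a small sample.
3. Seal tightly and run the established heating programme to reverse crosslinks without drying the wells.
4. Cool before adding trypsin/Lys-C, so that the enzymes stay active, and digest in the same well to avoid transfer losses.
5. Acidify to stop digestion, then load onto C18 tips for desalting.
6. Process reagent and empty-membrane blanks to reveal background proteins.

Experience with detergent varies among labs. When adopting a new plate type, confirm the dose on at least five matched islets per condition, including a set without DDM.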